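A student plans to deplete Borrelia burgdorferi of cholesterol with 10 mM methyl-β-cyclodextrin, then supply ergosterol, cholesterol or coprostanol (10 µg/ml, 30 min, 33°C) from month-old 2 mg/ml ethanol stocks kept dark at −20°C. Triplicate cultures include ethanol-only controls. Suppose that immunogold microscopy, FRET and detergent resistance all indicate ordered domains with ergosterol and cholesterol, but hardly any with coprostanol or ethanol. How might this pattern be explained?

Methyl-β-cyclodextrin extracts cholesterol from the membrane, allowing a supplied sterol to take its place. Ordered domains form when a flat, rigid sterol packs closely against saturated acyl chains. Cholesterol and ergosterol both have nearly planar ring systems that do this well. In coprostanol, the A and B rings are joined cis, which bends the molecule and hinders tight packing.

The pattern is therefore best explained by sterol shape. Cholesterol and ergosterol restore ordered domains, giving clustered gold labels, probe segregation detectable by FRET and greater detergent resistance. Coprostanol supports little order, so those cells resemble the depleted cells given only ethanol. Agreement among three methods with different weaknesses makes an artefact of any one assay unlikely.

Ergosterol can oxidise, but a month in the dark at −20°C should cause little loss, and the stock evidently still worked. Each addition brings 0.5% ethanol, which the vehicle control shows does not restore domains. Domain formation in B. burgdorferi thus appears to require a sterol that packs well, though not cholesterol specifically.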